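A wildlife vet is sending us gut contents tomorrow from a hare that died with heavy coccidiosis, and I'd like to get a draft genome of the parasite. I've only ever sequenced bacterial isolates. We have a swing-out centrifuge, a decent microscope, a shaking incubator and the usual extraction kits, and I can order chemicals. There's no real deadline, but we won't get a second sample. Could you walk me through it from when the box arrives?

Plan to sporulate the oocysts (almost certainly Eimeria), age them, purify them and break them mechanically. Ask for the sample chilled, never frozen or fixed, and order potassium dichromate and 0.5 mm glass beads. It will keep several days in the fridge. Hares can carry tularaemia, so agree containment with the vet and your safety officer before opening it.

On arrival, check a smear at 100 to 400× and save a little in ethanol as a DNA backup. Mix the rest with water, sieve through gauze and spin at 1,500 g for 10 minutes. Resuspend in 2 to 2.5% dichromate, which suppresses bacteria but is carcinogenic and needs hazardous waste disposal. Shake gently in shallow, loosely covered flasks at about 26°C for three to seven days, until most oocysts show four sporocysts. Photograph and measure about fifty, since hares often carry several species.

Keep them shaking at about 21°C until roughly five weeks after arrival. Freshly sporulated preparations can give very few parasite reads, and waiting helps, probably because host and bacterial DNA decays. The best interval is uncertain, especially for hare species, so check weekly that the oocysts remain intact. They then keep for months at 4°C.

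Process a quarter at a time. Wash out the dichromate, suspend in saturated salt and spin at 1,000 g for 10 minutes with the brake off. Collect the top layer, dilute tenfold in water and pellet. Treat with bleach at about 2% hypochlorite for 10 minutes on ice to reduce remaining contaminating DNA, then wash three times. Keep every fraction until you've checked it microscopically. Count in a haemocytometer, aiming for a few million oocysts.

Bacterial lysis won't open the walls, so vortex with an equal volume of beads in one-minute bursts until most oocysts and sporocysts look broken. Digest with proteinase K at 56°C, finish with a tissue kit and quantify by Qubit. Much more than 0.5 µg per million oocysts suggests foreign DNA. Practising on a live poultry coccidiosis vaccine is worthwhile.

Check contamination with a shallow run, then order about 5 to 10 Gb of paired 150 bp Illumina reads, allowing for a genome of roughly 30 to 70 Mb. A few nanograms will do with a low-input library, leaving whole-genome amplification as a last resort. Assemble with SPAdes, then check completeness with BUSCO and contamination with BlobToolKit. Several distinct mitochondrial sequences suggest mixed species, which may separate by coverage.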